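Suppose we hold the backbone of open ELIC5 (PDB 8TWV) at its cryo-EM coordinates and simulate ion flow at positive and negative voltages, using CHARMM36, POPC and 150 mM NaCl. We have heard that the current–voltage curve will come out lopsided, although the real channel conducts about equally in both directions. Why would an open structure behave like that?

Start from how a current arises. An inward-moving Na+ ion must get through the extracellular domain and then through the pore. Treating these roughly as resistances in series gives 1/G ≈ R(entry) + R(pore), so an open pore cannot make up for poor entry. Backbone restraints preserve the deposited shape of both parts.

In restrained ELIC5, outward conductance is right, but inward conductance is about fourfold low. The extracellular domain is responsible, since the rectification disappears without it. How it limits entry is unproven. Its lateral fenestrations are probably too narrow, but their acidic residues could instead be trapping Na+.

Either way, the protein needs to relax before it is held. Restrain the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns and equilibrate for 25 ns. Run four replicates of about 1 µs without voltage or backbone restraints, holding the agonist at 0.25 kcal/mol/Å². This restores inward conductance and more than halves the outward-to-inward ratio, although outward conductance overshoots. We will therefore restrain our voltage runs to at least two still-open snapshots taken after the RMSD plateaus.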